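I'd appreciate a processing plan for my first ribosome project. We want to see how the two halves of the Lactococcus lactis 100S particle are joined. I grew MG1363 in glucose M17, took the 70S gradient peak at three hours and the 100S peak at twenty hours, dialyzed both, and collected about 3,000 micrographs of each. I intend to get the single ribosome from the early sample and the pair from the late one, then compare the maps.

Plan on finding both particles in both datasets. MG1363 has the long, self-dimerizing form of hibernation promoting factor (HPF). Ribosomes that carry it through the 70S peak probably join vacant ones later, so your early map could contain the very connection you hope to reveal by comparison.

Start by scoring dimers (D) and monomers (M) yourself on a sample of each set. Use 2D/(2D+M) to see what fraction of imaged ribosomes is paired. Nobody knows at which step pairing occurs, and your handling may give different amounts.

Check your picker against those marks. It may miss the center of a dimer, where there is little mass, so pick by hand if classification cannot clear out monomers.

Put early and late pairs into one classification, retaining their labels. Look for a repeatable 30S–30S contact in several rotational states, and combine the sources if they intermingle. Then refine under a soft 30S mask, because motion blurs whole dimers.

For a comparison that cannot dimerize, prepare ribosomes from an hpf knockout.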